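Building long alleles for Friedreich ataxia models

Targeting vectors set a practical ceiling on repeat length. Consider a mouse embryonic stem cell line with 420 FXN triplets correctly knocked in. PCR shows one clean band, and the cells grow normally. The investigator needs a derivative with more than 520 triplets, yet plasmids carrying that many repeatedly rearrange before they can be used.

The existing allele can be extended by cutting next to it with wild-type Cas9. Although a double-strand break might be expected to destroy the tract, most FXN clones retain their length, and around 3% acquire another 100–240 copies. Nicking spares the flanks and is effective at C9orf72, but that success does not carry across motifs, and at FXN it may yield nothing.

Design a single guide to cut unique DNA about 15 bp from the repeat. Combine 120 pmol of Cas9 with 230 pmol of guide and electroporate two million cells. Neither donor nor selection is required. Seed onto feeders, transfer to gelatin on day two, and isolate 200–300 colonies on day ten.

Compare repeat-spanning PCR products with those of the parent and untreated subclones, never counting a failed reaction as a gain. Verify candidates by long-read sequencing. Because cut-site indels are common, sequence both flanks and retain cut, unexpanded siblings as controls.

The frequency is poorly established and experience differs among laboratories. Measure it on the first plate and adjust the screen accordingly.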